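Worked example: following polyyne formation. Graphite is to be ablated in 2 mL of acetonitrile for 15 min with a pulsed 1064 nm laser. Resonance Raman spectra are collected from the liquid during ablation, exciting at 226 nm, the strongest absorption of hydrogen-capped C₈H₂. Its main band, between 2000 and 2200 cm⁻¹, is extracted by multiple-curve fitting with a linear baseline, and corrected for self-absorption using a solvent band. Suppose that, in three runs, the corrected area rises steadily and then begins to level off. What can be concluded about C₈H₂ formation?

Your liquid will contain other polyynes, cyanopolyynes and carbonaceous byproducts, so it is fair to ask whether the band belongs to C₈H₂. Excitation at its strongest absorption enhances it by orders of magnitude over nonresonant species. Neighbouring chains may gain some enhancement, but their bands shift with length, by roughly tens of wavenumbers, which your fitting can handle. Acetonitrile's nitrile band lies separately, near 2250 cm⁻¹. Minor overlap is possible, but it is unlikely to dictate the trend.

Increasing UV absorption could also flatten the raw signal while the concentration kept rising. Your solvent correction addresses this, especially if you use the nearby nitrile band, whose light experiences almost identical attenuation. The ratio should hold as long as that band remains well measured.

You can therefore conclude that C₈H₂ forms and accumulates during ablation, and that its net accumulation then slows. The corrected area tracks relative concentration, with absolute values requiring calibration. The levelling does not mean that formation has stopped. In only 2 mL, it plausibly reflects destruction or further reaction catching up with production, although declining ablation efficiency could give the same shape.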